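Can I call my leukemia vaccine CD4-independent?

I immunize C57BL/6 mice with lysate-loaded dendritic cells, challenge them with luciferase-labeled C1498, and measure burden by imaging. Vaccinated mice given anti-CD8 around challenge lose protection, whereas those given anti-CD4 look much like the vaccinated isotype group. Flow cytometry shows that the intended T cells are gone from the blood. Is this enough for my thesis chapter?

The standard reasoning is that if you remove a subset and protection survives, the subset was dispensable. Its flaw is the assumption that the antibody touches only host cells. Tumors can express markers outside their lineage. If yours carries CD4, the antibody could restrain it enough to hide the immunity you removed. Neither the isotype nor your blood data excludes that.

**Stain the leukemia first.** Test your actual challenge stock with both depleting clones, using a live/dead dye, Fc blocking, isotypes and positive control splenocytes. Also test leukemia recovered from untreated mice, with host lymphocytes gated out, because culture may not reflect expression in vivo.

Next, compare antibody and isotype in unvaccinated animals. Lower burden with antibody shows an effect unrelated to vaccination. Loss of regulatory T cells could explain it, but becomes less likely if the effect remains in mice lacking T cells.

If the tumor is positive, keep susceptible cells away from the antibody. Moving the injections earlier won't guarantee that, since antibody persists. You have three options, all needing validation in your model:

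- Delete the target from the tumor. Verify preserved growth and vaccine protection, and loss of the direct antibody effect.
- Give naive mice negatively selected T cells from vaccinated or control donors, then challenge. This addresses sufficiency. Compare transfers containing and lacking CD4 cells for necessity.
- Use genetically deficient mice, accepting that priming also changes.

If it is negative, ordinary depletion is appropriate. Run vaccine and control groups, each with antibody or isotype, and adjust doses to measured depletion. For each antibody condition, compute P = mean log control burden − mean log vaccinated burden. The contribution is P(isotype) − P(depleted), provided depleted controls sit well above imaging background. This won't rescue an experiment with direct killing, which alters the burden immunity faces.

Until you have excluded direct action, your chapter should call the CD4 role undetermined.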